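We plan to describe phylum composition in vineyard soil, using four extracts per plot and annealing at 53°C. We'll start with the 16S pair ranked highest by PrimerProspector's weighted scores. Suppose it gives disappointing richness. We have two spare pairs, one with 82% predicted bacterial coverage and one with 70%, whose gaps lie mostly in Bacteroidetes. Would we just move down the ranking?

Best answer: Your ranking scores sequences one at a time, whereas your measurement comes from copying them all together. In any such pool, a member's share rises or falls according to whether it is recovered better than average, and inspecting sequences may not reveal that. Human genomics has an example. Many duplications have junctions that short reads should recognise easily, yet few accurate reads cross them, probably because those regions sequence poorly.

Your 82% pair might likewise look adequate and still flood the library with one favoured group. The 70% pair might give plenty of Bacteroidetes, perhaps because annealing is permissive or their competitors match worse. Following the list could mean discarding your better option.

Coverage is an unreliable guide even to the sign of the bias: a predicted deficit can turn out to be an excess. Rescore all three pairs by plain mismatch counts, which on thin evidence may agree better with sequencing than weighted scores. Then sequence the same extracts with each, and run qPCR on them for total bacteria, Bacteroidetes and the dominant groups. Look for read shares both above and below the qPCR shares, and keep the pair that best combines agreement with richness at equal depth.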